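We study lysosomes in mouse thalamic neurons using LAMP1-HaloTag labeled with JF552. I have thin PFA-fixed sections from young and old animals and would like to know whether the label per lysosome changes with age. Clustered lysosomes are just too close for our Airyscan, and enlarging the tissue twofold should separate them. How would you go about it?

Most people would soften with hot SDS and limit swelling with PBS, risking both labeled protein and resolution. Keep your tissue intact instead.

After an hour in PBS with 0.033 mg/ml acryloyl-X, give sections 30 minutes in ice-cold PBS containing acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each) and 4-hydroxy-TEMPO (20 µg/ml). Cure for an hour at 37°C. Three hour-long pure-water washes should then yield about twofold without overshooting.

Experience elsewhere is mixed, and this recipe was meant for synapses, so test one section for cracking, scale and dye retention.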